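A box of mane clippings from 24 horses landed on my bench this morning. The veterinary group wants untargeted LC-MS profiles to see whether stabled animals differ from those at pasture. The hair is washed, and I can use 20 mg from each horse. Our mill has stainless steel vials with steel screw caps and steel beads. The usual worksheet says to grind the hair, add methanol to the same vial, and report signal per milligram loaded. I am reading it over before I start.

The thing to settle is what the beads will hit. When they hit plastic, they scratch it, and organic solvent then pulls out contaminants that can suppress analytes beyond any rescue by blank filtering. That is when I would shift the dry powder to a clean tube and weigh it again. These vials and caps are steel, so that source is absent. An extra transfer would just cost me powder, and I will follow the worksheet.

First I will rinse the vials three times with methanol and wash the beads three times in water, then three times in isopropanol. All of it has to dry fully. The hair goes under vacuum for about five hours, until its weight stops changing, because hidden moisture would distort my denominator.

I will snip it short, record the exact mass loaded, and grind it with three beads for around 30 seconds. It stays dry at this stage because liquid makes pulverization less effective. With spare clippings, I can confirm the shortest time at which the blank-filtered feature count flattens out.

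Then 1 mL of methanol goes directly into each vial, followed by an hour of sonication in an ice bath. I will decant the suspension into a centrifuge tube, spin it clear, and draw the same volume from every sample into a clean tube. After drying that down under vacuum at room temperature, I will take it up in 100 µL of 1:1 acetonitrile and water and pipette it into a glass insert. A pool of the extracts will let me pick the injection volume with the most features and little saturation.

Solvents and handling always contribute some background, so vials without hair will go through the entire routine, and I will drop anything below three times its blank intensity. Since all the hair I load gets extracted, I can divide each remaining intensity by the starting dry mass and compare the two groups of horses.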